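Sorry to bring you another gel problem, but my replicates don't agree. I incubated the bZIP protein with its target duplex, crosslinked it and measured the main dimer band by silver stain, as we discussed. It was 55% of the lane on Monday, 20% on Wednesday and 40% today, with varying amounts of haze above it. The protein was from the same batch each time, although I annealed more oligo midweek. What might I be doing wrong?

My best bet is variable crosslinking, with silver staining adding to the scatter. The new annealing could also have changed how much duplex or Tris you add. I'd check these in order.

1. Standardise the crosslinking, especially if haze appears without DNA. Use fresh reagent, fixed time and temperature, and an amine-free buffer, then quench with 100 mM Tris. Check whether your annealing buffer brings in Tris, which consumes amine-reactive crosslinkers.

2. Change the stain for quantification. Silver saturates easily and varies with development, so use SYPRO Ruby or colloidal Coomassie.

3. Compare the oligo batches on a 15% native gel. If they differ, remeasure the strands, mix them equally in buffer with 50 to 100 mM NaCl, and cool slowly from 95°C. Aliquot one large batch.

4. Test for retained DNA. Some glutaraldehyde-fixed proteins keep hold of a short duplex in SDS. If yours does, that dimer could run higher, draining your main band. Run protein alone and with the old and new duplex, each unheated and heated at 95°C for five minutes. Rinse out the SDS and stain with SYBR Gold before silver, which detects both DNA and protein. If the haze contains DNA, heat consistently if that releases it, or try Benzonase with magnesium after quenching, before adding SDS.

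Then run three independent reactions on one gel. If the haze proves to be dimer carrying DNA, count it with the dimer. I wouldn't average the three existing numbers.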